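Staining nerve membrane in ageing fruit flies is meant to reveal whether the connections to their flight muscles are decaying. Yet the stain outlines branches whether or not their synapses are intact. Branches in poorly flying mutants often hold their length or grow while losing synaptic proteins.

A549 lung cells, left for weeks without passaging, stop dividing and store lipid as mature surfactant producers do. Nevertheless they secrete poorly compared with week-old cultures, probably because of crowding stress, and many are dying.

In both cases, looking equipped for a task is easier than performing it.

**Worked case**

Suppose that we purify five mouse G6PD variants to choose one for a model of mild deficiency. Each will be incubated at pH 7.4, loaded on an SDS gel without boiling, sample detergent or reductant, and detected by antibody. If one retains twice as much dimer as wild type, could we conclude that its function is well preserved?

The conclusion would rest on a visible structure, and structures can outlast their usefulness. The dimer corresponds to the nerve branch or the lipid-laden cell, and catalysis to the intact synapse or secretion. We might therefore select a crippled enzyme as our mild model.

The analogy cannot say which band to distrust. That knowledge comes from human G6PD, whose active form dissociates to about 70% monomer on such gels. Severe variants with defective structural NADP+ binding can remain as a dysfunctional dimer, whose slower migration probably reflects distortion. Findings vary among laboratories, and for the mouse enzyme this is only a suspicion.

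Resolve the dimer region, quantify each band separately, and express it as a fraction of the summed monomer and dimer signal. Compare with mouse wild type in at least three runs, ideally alongside human K403Q as a defective control. Provisionally read excess slow dimer as a defect, then settle the matter by measuring specific activity and looking for lost tetramer by size-exclusion chromatography.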